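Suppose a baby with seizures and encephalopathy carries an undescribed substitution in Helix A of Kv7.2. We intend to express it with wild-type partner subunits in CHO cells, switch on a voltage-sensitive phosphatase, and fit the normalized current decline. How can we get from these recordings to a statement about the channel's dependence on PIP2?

A quick verdict would equate slow decline with tight binding. But current is I = N × i × Po: channel number, unitary current and open probability. Normalizing leaves Po(t)/Po(0), concealing whether opening was initially PIP2-limited. Indeed, A337T and A337G channels in CHO cells decline slowly while needing more PIP2, though other positions remain an open question.

To recover the missing information, measure pA/pF at +40 mV for variant and wild type, with and without PIP2-generating PIP5K. Time decay and recovery separately. If a slow variant begins low and draws level, conclude greater requirement and slowed response, leaving affinity unranked.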